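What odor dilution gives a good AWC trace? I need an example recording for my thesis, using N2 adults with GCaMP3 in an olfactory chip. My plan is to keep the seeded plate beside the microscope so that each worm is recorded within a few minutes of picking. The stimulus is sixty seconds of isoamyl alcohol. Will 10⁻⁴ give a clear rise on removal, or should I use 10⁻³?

Starve the worms on a food-free plate before you load them. For wild-type adults straight off the lawn, you should expect an average near zero at either dilution. Feeding can remove the visible response altogether, and more odor is unlikely to bring it back.

There is no established minimum wait, so try 0, 15, 30, 60 and 120 minutes, with new worms for each. Take the shortest that gives consistent rises. Your clock runs from leaving the lawn until stimulation, chip time included, and should read the same for all animals in a group. Also take some odor-free recordings, because lengthy starvation can make AWC more active on its own.

Collect at least ten worms per condition and calculate (F − F₀)/F₀ from a fixed baseline window. Show individual peaks and the mean next to buffer-only switches, so that your example is demonstrably more than noise.

Experience with fed worms differs among labs, so run fed and starved animals side by side. If only the starved ones respond, your sensor and valves are fine. That would not mean the fed ones cannot smell, only that this assay detects no response.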